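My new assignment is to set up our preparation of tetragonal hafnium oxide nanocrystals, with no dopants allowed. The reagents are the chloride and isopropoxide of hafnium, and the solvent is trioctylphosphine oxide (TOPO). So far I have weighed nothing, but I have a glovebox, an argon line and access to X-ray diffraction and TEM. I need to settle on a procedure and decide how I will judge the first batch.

My instinct is to load everything, warm it gently and keep the top temperature modest. That would make monoclinic rods, apparently because nucleation gets going below 340 °C, where one growth direction dominates. The temperature at the moment of addition is what I must control.

So only the degassed TOPO, 10 g, goes into the flask. Once it is steady at 340 °C, I will tip in a glovebox-prepared mixture of the two dry solids, 2 mmol apiece, in a single portion. I want fast stirring, argon flowing outward, and a shield in the hood. I need not fear extra heat, since addition at 390 °C still yields tetragonal dots, just a little smaller. A very fast ramp might work too, but nobody has established how fast.

I will start with two hours at temperature, cool to around 80 °C and wash with acetone. Then I will check diffraction, remembering that cubic looks similar, and size a few hundred particles at low dose, since the beam can turn them monoclinic. Aspect ratios should be near 1.3. At 2 or more, I will recheck my addition temperature.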